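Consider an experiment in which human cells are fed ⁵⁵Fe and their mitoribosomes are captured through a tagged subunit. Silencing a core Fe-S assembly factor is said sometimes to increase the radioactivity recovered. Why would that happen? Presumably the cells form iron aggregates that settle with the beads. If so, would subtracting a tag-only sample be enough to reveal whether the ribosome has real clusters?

Write the resin counts, divided by input protein, as

bait = R × (C + A) + B

Here R is the amount of complex recovered, C is cluster iron per complex, A is other iron attached per complex, and B is iron that comes down regardless of the bait. A tag-only sample estimates B.

The usual test assumes that knockdown changes only C. But cells depleted of a core factor such as ISCU2 accumulate iron, so A or B could grow while C shrinks. The total may then rise despite real clusters. Results differ between labs, and the size of any rise is not established.

Aggregates, which would increase B, are only one possible explanation. Iron could instead bind the ribosome and increase A. Subtracting the tag-only sample leaves R × (C + A), so it cannot be relied on to isolate C.

The equation shows what to measure in your own material. Run bait and tag-only pull-downs with and without confirmed knockdown. Count both lysate and resin, normalize to input protein, and estimate R by blotting for bait and partners.

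If bait counts fall while R and B hold steady, accept the usual test, because added iron cannot produce a fall. If they stay level or rise while lysate iron or B rises, the change in C cannot be recovered from the data. If nothing moves, independent evidence is needed.

When C may be hidden, remove the binding sites without loading the cell with iron. Co-deplete the ligating subunits mS25 and bS18m, and confirm that lysate ⁵⁵Fe stays similar. In HEK293 cells, expect counts to go from about 3B to about B. Since this depletion also impairs assembly, it changes R and does not pinpoint the cysteines. If counts approach B at similar cellular iron, conclude that the iron belongs to the particle.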